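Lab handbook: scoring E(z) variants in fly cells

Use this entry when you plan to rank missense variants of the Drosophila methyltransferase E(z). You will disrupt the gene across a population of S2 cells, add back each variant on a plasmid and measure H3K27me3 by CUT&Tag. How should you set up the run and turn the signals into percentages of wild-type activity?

Cells given no enzyme and cells given an inactive enzyme can have different amounts of a histone mark. Bulk EZH2-knockout human K562 cells keep more H3K27me3 by CUT&Tag with empty vector than with catalytically dead EZH2. In fly cells, treat this as a risk to check.

1. Run empty vector and catalytically dead E(z) beside wild type and the variants, changing only the insert. Empty vector alone could subtract too much and make weak variants look inactive.
2. Keep both controls even though flies have only one E(z) gene. One possible cause, suppression of leftover working enzyme by the dead protein, needs no paralog.
3. Match expression and check complex assembly, because the score assumes that variants share the dead rescue's background.
4. From normalized signal S, calculate activity (%) = 100 × (S_variant − S_dead)/(S_WT − S_dead). Score empty vector too, since that reveals any gap.
5. If the controls agree, use either as zero. If empty vector is higher, set 0% with dead E(z) and report empty vector beside it.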